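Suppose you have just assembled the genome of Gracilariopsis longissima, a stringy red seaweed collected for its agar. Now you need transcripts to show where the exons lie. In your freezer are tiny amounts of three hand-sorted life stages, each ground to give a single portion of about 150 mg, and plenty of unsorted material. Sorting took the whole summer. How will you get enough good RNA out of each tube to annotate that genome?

Most people think of polysaccharide and reach for CTAB with lithium chloride, but here that can forfeit three quarters or more of the RNA you could have had. Its strength lies with phenolic-rich brown algae. In an agar producer, speed seems to matter more. So put the frozen powder directly into guanidine, spin it clear, add ethanol and purify on an ordinary silica column. Your RNA will usually be more intact too. The evidence is still narrow, so rehearse three times on one unsorted batch, checking yield and ribosomal peaks, before opening those precious tubes.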